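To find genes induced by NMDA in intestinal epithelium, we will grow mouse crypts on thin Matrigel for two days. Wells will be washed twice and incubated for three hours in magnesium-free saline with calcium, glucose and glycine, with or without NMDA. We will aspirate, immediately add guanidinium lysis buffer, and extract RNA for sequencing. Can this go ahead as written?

RNA degradation would worry most reviewers, but immediate lysis in guanidinium deals with it.

My concern is that you harvest only what still clings after a long soak in a different solution. A bond that is adequate in one liquid may fail in the next, and the sample then leaves with the waste. Lightly crosslinked enzymes behave this way on zeolite, surviving normal washes but escaping into an eluent.

Your aspirator could similarly remove the crypts. Yields would fall, and the remaining cells might be unrepresentative, hiding a real response.

Established crypts can lose their hold quickly without Mg²⁺, probably because calcium alone supports their integrins poorly. This rests on limited observation, but protocols that work for GLUTag cells offer no assurance. Please revise as follows.

1. Add 1.2 mM MgCl₂ to the washes and the default incubation.
2. Run spare wells for the full three hours at 1.2, 0.6, 0.3 and 0.1 mM.
3. Count the same fields before washing and after aspiration, and measure LDH leakage.
4. Relieve the receptor block only as far as the lowest concentration that performs like 1.2 mM.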